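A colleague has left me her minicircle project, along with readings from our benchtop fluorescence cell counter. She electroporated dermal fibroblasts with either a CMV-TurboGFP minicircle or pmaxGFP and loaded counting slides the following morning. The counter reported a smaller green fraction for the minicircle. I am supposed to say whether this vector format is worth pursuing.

I should put the minicircle's exact TurboGFP insert, start context included, into the pmax backbone before judging. The counter misses dim cells, and TurboGFP can yield less signal and fewer positives than the kit's closely related GFP despite equal delivery.

I will run the minicircle (A), recloned plasmid (B) and pmaxGFP (C) at equimolar doses on several days, thresholding against a nonfluorescent plasmid. Within-day A/B, for percentage and brightness, will judge the vector. Evidence on the reporter penalty is slim, so I will measure it as B/C.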